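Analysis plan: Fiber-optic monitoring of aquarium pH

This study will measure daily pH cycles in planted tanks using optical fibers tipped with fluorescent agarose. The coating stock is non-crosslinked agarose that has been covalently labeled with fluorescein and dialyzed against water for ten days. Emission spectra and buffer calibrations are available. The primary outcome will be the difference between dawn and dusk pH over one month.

The stock has been cleaned only with water, which can leave substantial unbound dye whose escape would resemble acidification. We will therefore dissolve it completely in DMSO, precipitate with acetone, soak overnight in acetone and dry it.

Since this treatment has limited validation, acceptance will depend on fluorescence recovery after photobleaching in recast gel, however clean the dialysate. We will bleach several spots, following one for 1–2 hours, with water-washed stock as a positive control. Coating will proceed only when the mobile fraction, (plateau − postbleach)/(prebleach − postbleach), is indistinguishable from zero.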